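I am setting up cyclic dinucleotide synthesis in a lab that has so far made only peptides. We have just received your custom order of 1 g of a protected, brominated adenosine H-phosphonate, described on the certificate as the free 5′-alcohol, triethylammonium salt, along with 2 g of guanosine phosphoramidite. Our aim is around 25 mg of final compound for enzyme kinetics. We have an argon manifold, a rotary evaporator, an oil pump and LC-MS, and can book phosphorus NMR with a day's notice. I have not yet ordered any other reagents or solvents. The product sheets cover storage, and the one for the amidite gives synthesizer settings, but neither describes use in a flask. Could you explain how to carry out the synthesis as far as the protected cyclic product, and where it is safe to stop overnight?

Follow Gaffney, Veliath and Jones (Organic Letters, 2010), ordering from their procedure. Rehearse on 50 mg, then use 400 mg, monitoring by LC-MS.

1. Although detritylated, your salt may dissolve poorly in acetonitrile without acid treatment. Stir for 10 minutes in 3% dichloroacetic acid in dichloromethane (24 mL per mmol) containing 10 equivalents of water. Add pyridine (18 equivalents) and evaporate without washing.
2. Coevaporate both blocks separately from anhydrous acetonitrile three times. Pump the amidite overnight beforehand.
3. Under argon, check that the H-phosphonate dissolves in acetonitrile, then add 1.3 equivalents of amidite (0.1 M, 10 minutes). Add no activator, as residual pyridinium dichloroacetate probably serves.
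4. Oxidize with tert-butyl hydroperoxide (3 equivalents, 30 minutes), quench with bisulfite and concentrate.
5. Detritylate with acid and water as in step 1. Quench with pyridine and coevaporate dry.
6. Cyclize in anhydrous pyridine (20 mM) with the chlorophosphate DMOCP (3.5 equivalents, 15 minutes or until complete).
7. Add water (35 equivalents) and iodine (1.3). After 10 minutes, add aqueous bisulfite, then bicarbonate, extract with ethyl acetate and purify on silica.

Stop overnight after extraction or, if necessary, step 5, storing dry at −20 °C.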